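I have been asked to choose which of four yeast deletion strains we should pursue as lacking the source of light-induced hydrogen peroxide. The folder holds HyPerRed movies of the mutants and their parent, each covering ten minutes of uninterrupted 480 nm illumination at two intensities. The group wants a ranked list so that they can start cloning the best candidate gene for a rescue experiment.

My ranking depends on what a lost response looks like. This much blue light can bleach HyPerRed faster than peroxide brightens it, so even the parent will probably hold steady for a couple of minutes and then dim, faster at the higher intensity. That shape is thinly documented, so I will check the movies. If I searched for strains that fail to brighten, I could end up selecting all of them. A mutant making less peroxide should actually fade more than its parent.

I need matching movies of the unresponsive C199S probe, ideally in each background, and will record them if they are missing. A decay fitted to the sensor itself would swallow the signal.

I will divide every cell's median fluorescence by its pre-light value, then compute R = f_sensor/mean(f_C199S) for each time and intensity. Assuming the probes bleach equally, the parent should rise above 1, and the best candidate will stay nearest 1. Before anyone clones, I will confirm under minimal light that this mutant still responds to added peroxide.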